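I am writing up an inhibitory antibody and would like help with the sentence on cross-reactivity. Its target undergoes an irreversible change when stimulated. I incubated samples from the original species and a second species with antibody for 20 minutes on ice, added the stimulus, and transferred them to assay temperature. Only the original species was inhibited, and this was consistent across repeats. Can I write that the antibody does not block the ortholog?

Call that result inconclusive for now. An ortholog that binds slowly can stay unoccupied on ice and then respond irreversibly before the antibody reaches it. Repeat with both species, comparing ice with about 30 minutes at assay temperature, provided your samples tolerate warmth. The essential point is to finish this incubation before adding the stimulus. Include equally warmed, unstimulated controls with and without antibody. Warming may not help your antibody, so check whether native gel binding and inhibition increase together. Then write your sentence, stating the pre-incubation conditions.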